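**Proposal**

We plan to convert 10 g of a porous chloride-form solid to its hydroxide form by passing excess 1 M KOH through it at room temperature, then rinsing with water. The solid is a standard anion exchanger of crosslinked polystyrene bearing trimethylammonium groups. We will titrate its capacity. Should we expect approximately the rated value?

**Review**

Forcing an exchange with a strong reagent can cost product by driving a side reaction. This plan resembles the treatment of Co2Cl2(bbta), where KOH can form significant Co(OH)2, probably by taking cobalt from the linker. Reports there are mixed, so that product needs a diffraction check. It is better made with three day-long, room-temperature soaks in 1 M ammonia, at 1 mL per mg.

That side reaction requires a metal to remove, however, and this resin contains none. Its charged groups are covalently attached, and strong alkali at room temperature is its ordinary regenerant. Expect roughly the rated capacity. Use the KOH as proposed, rinse out the excess, and titrate.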